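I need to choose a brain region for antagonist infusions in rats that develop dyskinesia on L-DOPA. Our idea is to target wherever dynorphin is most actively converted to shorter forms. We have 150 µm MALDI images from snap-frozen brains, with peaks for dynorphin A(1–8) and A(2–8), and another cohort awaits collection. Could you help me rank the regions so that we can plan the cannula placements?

Base the ranking on the next cohort, and inactivate its peptidases with heat. Your present images mix processing in the living rat with cleavage after death. Snap-freezing allows digestion until the tissue is frozen and probably again during mounting. Fragments can be inflated severalfold, and unevenly across regions, so you could end up targeting the site that degrades fastest.

On collection day, have a conductive heat stabilizer waiting at 95 °C. Seal each intact, unfrozen brain in its holder under vacuum, and launch the structure-preserving fresh-tissue cycle within one minute of decapitation. Match that interval across animals. Run the cycle to completion so the center is treated, then freeze for storage at −80 °C. Mild deformation should not prevent you from outlining regions at 150 µm.

Snap-freeze a few matched brains as a check, since the effect in your model is uncertain. Heated tissue should show more A(1–8) and less A(2–8). If both increase, you may only be seeing better sensitivity.

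Then calculate A(2–8)/A(1–8) per region and animal in the heated brains, and shortlist sites from those values, treating them as relative indicators rather than conversion rates.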